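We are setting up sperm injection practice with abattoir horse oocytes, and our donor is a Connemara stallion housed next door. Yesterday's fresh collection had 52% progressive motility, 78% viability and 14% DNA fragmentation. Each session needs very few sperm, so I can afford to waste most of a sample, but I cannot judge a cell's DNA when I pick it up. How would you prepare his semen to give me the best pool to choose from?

Let the intact sperm float up out of 30% iodixanol. At that density, 1.163 g/ml, most dead or fragmented cells travel downward instead. Simply banding semen on 40% is tempting, but it supports healthy and damaged sperm alike.

After removing the gel, double the semen's volume with warm extender, then double it again with 60% iodixanol. Pipette 2 ml onto 2 ml of 40% in a 15 ml tube, and finish with 2 ml of 20%, making both outer layers with isotonic buffer. Give it 20 minutes at 1,000 × g, unchilled. Aspirate the top band, which is rich in abnormal forms, and draw your working pool from the 20%/30% boundary. Keep the tip away from the lower band.

Since numbers hardly matter to you, also try a tube topped with 25%. Expect better progressive motility, with recovery nearer a third than a half.

The evidence is slim and does not cover embryo outcomes. On a spare collection, check every band against unspun semen for DNA damage, viability, movement and shape.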